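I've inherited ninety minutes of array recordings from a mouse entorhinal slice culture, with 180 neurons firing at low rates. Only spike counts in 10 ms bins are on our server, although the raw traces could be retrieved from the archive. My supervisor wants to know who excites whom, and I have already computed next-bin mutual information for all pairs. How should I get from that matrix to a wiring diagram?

Begin by finding out which way your strongest dependencies run. Convert counts to zeros and ones, then plot each pair's information against its next-bin correlation. Look for a high-scoring arm on the negative side. Those sources predict silence, and most such pairs lack a synapse even when both cells are excitatory. A simple cutoff would draw them all as connections.

Note how much of the tail they occupy, then keep pairs only where n11·n00 exceeds n10·n01, with n counting each combination of source state and subsequent target state. With a heavy negative arm, expect severalfold more connections at the same precision. Background correction generally adds less.

Before making deletions final, retrieve the traces if delays may vary, since excitation arriving about two bins late can appear negative. Given precise spike times, rebin near 1 ms and take each sign at the cross-correlation peak. This pairing of steps is unproven, so try it on a model network with known wiring.

Use that model to choose a threshold giving, say, 80% precision, and label the diagram's arrows as candidates.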